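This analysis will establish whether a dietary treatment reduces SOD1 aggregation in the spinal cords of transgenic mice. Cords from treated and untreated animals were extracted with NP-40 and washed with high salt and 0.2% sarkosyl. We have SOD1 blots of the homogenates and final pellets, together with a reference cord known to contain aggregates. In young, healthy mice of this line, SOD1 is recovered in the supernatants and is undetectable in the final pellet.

A mildly washed pellet can mislead when the target normally binds a large assembly such as F-actin. Functional protein then sediments with its partner, and a loss of that pool can conceal a rise in aggregates. Such targets need a harsher preparation shown to remove the partner and retain a known aggregate. Here, healthy cords leave no detectable SOD1 in the pellet, so there is no appreciable normal insoluble pool to confuse the comparison.

We will therefore use the existing pellets as our measure of aggregation. An analyst blind to treatment will quantify bands within the linear range of detection, normalize them to tissue input and confirm recovery of the reference aggregate. Each mouse will contribute one value, and we will report the difference between groups with a 95% confidence interval. Total SOD1 will be compared separately to detect any change in abundance.

Less pellet signal in treated mice will be read as less aggregated SOD1. We will add no harsher washes, since they could discard real aggregates.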